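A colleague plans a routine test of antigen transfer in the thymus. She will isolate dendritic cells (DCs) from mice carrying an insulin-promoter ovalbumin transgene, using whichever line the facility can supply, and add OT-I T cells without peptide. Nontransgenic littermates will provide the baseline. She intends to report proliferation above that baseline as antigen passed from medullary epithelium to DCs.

Her baseline will show that the response depends on the transgene, but it cannot show which cells made the protein. The choice of line matters here. Ordinary RT-qPCR places Ova solely in mature medullary epithelial cells in RIP-OVAhi, yet finds it in several medullary antigen-presenting populations in RIP-mOVA. Antisense transcription is only a candidate explanation, so synthesis by DCs remains possible.

She should add Ova RT-qPCR on sorted DCs and mature medullary epithelial cells, with nontransgenic and no-reverse-transcriptase controls and an epithelial marker to assess purity. A signal confined to the mature epithelium needs no follow-up. A DC signal that impurity cannot explain calls for strand-specific RT-qPCR, with an unprimed reverse transcription control, and in situ detection of sense Ova with cell markers, although these might leave the issue undecided.

I recommend requesting RIP-OVAhi if secreted antigen serves her purpose, and running the survey regardless. She should report acquisition, without claiming to have identified the source, only for presenting DCs that are transcript-negative or cleared of sense expression.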